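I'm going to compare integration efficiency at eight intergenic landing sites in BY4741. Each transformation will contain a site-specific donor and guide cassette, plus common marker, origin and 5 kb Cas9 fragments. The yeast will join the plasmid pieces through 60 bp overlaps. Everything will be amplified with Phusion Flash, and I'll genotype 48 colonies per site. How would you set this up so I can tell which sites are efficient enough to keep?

A colony needs only the marker and origin to grow, so your scores will reflect plasmid assembly as well as the site. In BY4741, most unedited colonies come from omitted parts rather than PCR mutations. Phusion Flash-made Cas9 assembles poorly and could make good sites look mediocre.

1. Order primers of about 20 bases for the outermost ends of each plasmid piece. Tailed primers supply the overlaps themselves and cannot test them.
2. Re-amplify the purified, diluted pieces next to a correctly assembled plasmid and a blank. Repair the assay if either control misbehaves.
3. If a piece fails, as bench experience suggests Cas9 will, remake all plasmid pieces with PrimeSTAR GXL and retest. Its listed error rate is higher, yet integration improves by about half. Keep Phusion Flash for the donors.
4. Use the same batches of common pieces for every site, with 50 fmol per plasmid piece and 500–1000 ng of donor.
5. Score edited colonies over colonies genotyped.

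Before rejecting a site, amplify across the plasmid junctions in its unedited colonies. Try remaking any repeatedly absent piece, and if the plasmids are complete, examine that site's guide, donor and locus.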